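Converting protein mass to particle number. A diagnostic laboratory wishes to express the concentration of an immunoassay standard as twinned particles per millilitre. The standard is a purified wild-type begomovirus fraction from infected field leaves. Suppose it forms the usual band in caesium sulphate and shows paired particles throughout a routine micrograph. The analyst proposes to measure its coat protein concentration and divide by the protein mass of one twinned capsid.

The conversion assumes that the pairs are geminate capsids. That assumption fails for coat protein expressed in trans with a full-length replicon in leaves. There, even wild type makes many doubles, consisting of two adjacent isometric shells, and interface mutants can band normally without detectable geminates. The present material derives from a wild-type infection, in which essentially all particles are geminate. The analyst's reading is therefore correct.

A geminate capsid contains 110 coat protein subunits. For a coat protein concentration c in grams per millilitre and a subunit molar mass M in grams per mole, the number of particles per millilitre is

N = (c × 6.022 × 10²³) / (110 × M).

Dividing c by M gives moles of subunit, Avogadro's number converts these to molecules, and the factor of 110 groups them into capsids. The analyst should dialyse the fraction, assay its protein, apply the formula and write N on the standard as twinned particles per millilitre.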